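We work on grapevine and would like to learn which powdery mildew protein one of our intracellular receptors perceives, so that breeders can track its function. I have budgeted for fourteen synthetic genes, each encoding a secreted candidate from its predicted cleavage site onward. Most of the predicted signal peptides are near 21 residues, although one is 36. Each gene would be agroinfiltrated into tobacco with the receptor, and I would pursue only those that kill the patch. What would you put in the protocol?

I would change the synthesis order first, so that it covers the entire coding sequences. You can make the shorter versions from those by PCR.

With flax rust effectors in flax and tobacco, trimming off the predicted signal peptide can remove most or all of a cell-death response that is strong with the untrimmed protein. The reverse also occurs in flax, where an effector can work only when trimmed. It is unsettled whether this extends to powdery mildew, so assume that one negative construct cannot exclude a candidate.

Begin by making two clones per gene, one full length and one starting at the predicted cleavage site. This pairing matters more than anything else in the protocol.

Then give the 36-residue candidate extra attention, since about 15–30 residues is typical and cleavage predictions are imperfect. Make versions lacking the first 20, 26 and 32 residues. Run a second prediction program and include its boundary if it gives a new one.

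Use a single 35S vector for the whole set. Supply an in-frame start codon on every shortened insert, and leave the stop codons in place.

For infiltration, bring each Agrobacterium culture to OD600 1.0 in 10 mM MgCl2, 10 mM MES pH 5.6 and 200 μM acetosyringone. Combine candidate and receptor cultures 1:1, and include candidate-only and receptor-only patches. Read the leaves at 5 days.

Where one cut is silent and another version is active, put the silent clone next to its closest active neighbour on one leaf. If the contrast holds, attribute it to the truncation and work with the active clone.

Budget for 28 basic constructs and up to four additional truncations, and pursue each candidate that kills tissue in any version, provided the death requires your receptor.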